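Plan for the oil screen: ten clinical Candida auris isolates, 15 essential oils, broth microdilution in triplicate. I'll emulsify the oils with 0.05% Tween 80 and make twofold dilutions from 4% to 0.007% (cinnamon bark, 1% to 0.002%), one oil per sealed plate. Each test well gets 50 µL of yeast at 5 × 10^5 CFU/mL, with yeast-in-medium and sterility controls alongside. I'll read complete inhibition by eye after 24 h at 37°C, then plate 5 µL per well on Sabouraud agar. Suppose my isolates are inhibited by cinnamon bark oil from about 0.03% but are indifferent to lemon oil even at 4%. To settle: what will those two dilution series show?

There is no Tween-only control, so could the emulsifier explain the inhibition? At 0.05%, Tween 80 is well tolerated by Candida, and the lemon wells contain it too, so growth there rules it out as the inhibitor.

The cinnamon series will show no visible growth in the six wells from 1% down to about 0.03%, with growth from about 0.016% to 0.002%, giving an MIC near 0.03%. Lemon oil will allow growth throughout, so I'll record its MIC as above 4%. All lemon wells and the subinhibitory cinnamon wells will yield colonies on Sabouraud agar, while subcultures from the inhibited cinnamon wells will show which concentrations also kill.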